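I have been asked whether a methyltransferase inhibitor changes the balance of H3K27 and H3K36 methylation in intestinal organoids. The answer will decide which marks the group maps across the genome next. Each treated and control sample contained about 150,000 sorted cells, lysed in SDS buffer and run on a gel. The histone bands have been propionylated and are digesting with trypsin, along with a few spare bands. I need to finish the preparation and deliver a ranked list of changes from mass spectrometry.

The numbers in such a ranking come from peak areas of peptides whose new N-termini have been labeled with phenyl isocyanate (PIC). Any molecule that escapes labeling appears elsewhere in the run, weakening the peak I integrate. A rare combination of marks could therefore drop off my list for purely chemical reasons.

My peptides are coming out of gel, where the in-solution recipe of 1% PIC for an hour leaves an appreciable share unlabeled. I cannot assume that waiting longer will cure that. The essential change is to use five times the reagent together with a longer incubation.

1. I will extract with 50% and then 100% acetonitrile, leaving out formic acid because it hinders labeling.
2. I will concentrate below 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.
3. Because PIC is toxic to inhale, I will use the fume hood to mix 5 µl with 95 µl of acetonitrile.
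4. I will add 3 µl of this fresh 5% stock and incubate for 90 minutes at 37 °C.
5. I will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
6. I will start with a 50-minute gradient of 10–45% B (80% acetonitrile, 0.1% formic acid) to accommodate the added hydrophobicity.

These conditions come from one laboratory, so the spare bands go first. I will search with N-terminal PIC (+119.0371 Da) set as variable and calculate labeled area ÷ (labeled + unlabeled area) for several abundant peptides. Unequal ionization and missed short peptides make that a comparative index. If much remains unlabeled, I will check pH and freshness, then vary concentration and time separately.

Full coverage of the H3K27/H3K36 peptide needs roughly 100,000 cells even with good labeling, so our input should support the ranking.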